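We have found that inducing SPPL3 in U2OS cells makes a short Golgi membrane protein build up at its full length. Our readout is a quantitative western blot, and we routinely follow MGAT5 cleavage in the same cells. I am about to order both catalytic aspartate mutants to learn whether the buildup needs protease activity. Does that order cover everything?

Comparing wild type with aspartate mutants is customary, but those residues can also bind and protect an uncut partner, so both mutants could falsely implicate proteolysis. Order PAL-motif mutants too, which preserve the aspartates. Keep one that expresses and localizes normally but cannot cleave MGAT5, then compare buildup and co-immunoprecipitation, corrected for target recovery, across all constructs. If buildup survives, cleavage is unnecessary. If every inactive mutant loses it but still binds, favor proteolysis. If binding also disappears throughout, the question stays open.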